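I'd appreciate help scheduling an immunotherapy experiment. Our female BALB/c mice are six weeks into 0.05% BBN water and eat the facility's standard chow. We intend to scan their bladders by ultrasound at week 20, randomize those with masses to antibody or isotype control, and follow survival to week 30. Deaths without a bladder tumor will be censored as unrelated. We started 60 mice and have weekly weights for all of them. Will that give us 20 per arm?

Almost certainly not. You could lose around twenty before scanning, and only a handful of survivors are likely to have bladder cancer. The great majority of BALB/c females on this regimen develop renal pelvic or ureteral carcinoma by weeks 17–20. It is their most probable cause of wasting and death, so your censoring rule would discard the events you hope to prevent.

For bladder therapy, restart with C57BL/6 males. Otherwise, make this an upper tract experiment:

1. Begin checking for hunching, hematuria and falling weight now, and log drinking.
2. Examine a few mice around weeks 8–10, when invasion may be starting. The timing is not well established, so confirm it before randomizing.
3. Randomize without requiring a bladder mass, and finish around week 17.
4. Count all deaths and humane euthanasias as events.
5. Section both renal pelves, both full ureters and the bladder from everyone. Attribute decline to upper tract cancer only when invasion is present and drinking stayed normal.
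6. Leave the chow unchanged, since diet can alter where tumors arise.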